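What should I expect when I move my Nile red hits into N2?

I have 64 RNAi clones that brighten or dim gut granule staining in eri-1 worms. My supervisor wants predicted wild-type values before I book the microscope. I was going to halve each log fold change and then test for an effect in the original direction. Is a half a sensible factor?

Predict two groups: many hits that weaken, and a few that reverse, possibly strongly. Halving preserves every sign, and your directional test would discard a real reversal as a failure. Allow for roughly three among your clones, perhaps more, although the evidence for that rate is thin.

Stain both strains together at the same stage, with pgp-2 RNAi as a dimming control, and test two-sided. Calculate log2(knockdown / empty vector) within each strain, then plot N2 against eri-1 with the identity line and both zero axes. Call a reversal when the two confidence intervals fall on opposite sides of zero. Repeat it independently, and check the images for arrested, small or damaged animals.

Why might this happen? Severe depletion may act differently from partial depletion, and eri-1 also lets RNAi reach resistant tissues such as neurons. Neither explanation is established, so test them. Dilute the clone with empty-vector bacteria and feed it to eri-1. If the N2 direction appears, depth is the likely cause. Otherwise, compare gut-restricted and neuronal knockdown. Check a mutant before calling the gene a positive or negative regulator.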